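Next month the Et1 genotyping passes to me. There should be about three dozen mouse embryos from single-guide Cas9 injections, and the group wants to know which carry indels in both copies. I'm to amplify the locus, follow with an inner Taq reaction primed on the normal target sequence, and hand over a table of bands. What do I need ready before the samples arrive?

Above all, I need an inner reaction that ignores mutant DNA. At Et1, even three-base deletions amplify in 1.5 mM MgCl₂, so my table would list real biallelic embryos as retaining wild type.

Going to 0.8–1.0 mM removes most signal from indels near the cut. I have little room, though: at this locus 0.85 mM picks up roughly 1% wild type, and 0.75 mM can lose everything. I'll end the primer on the first PAM base, which rejects an insertion beside the PAM, accepting that one-base indels ten bases off can slip through.

So I need magnesium-free buffer and outer products from wild type, a sequenced one-base mutant and a 1% wild-type mix. With dNTPs unchanged, I'll try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. I'll also book the gradient block, since hotter annealing in master mix can suffice and what works varies from lab to lab.

Whichever setting keeps the mutant lane empty and the 1% lane positive on repeat runs becomes my screen. I'll include the controls each time and send bandless embryos for sequencing.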